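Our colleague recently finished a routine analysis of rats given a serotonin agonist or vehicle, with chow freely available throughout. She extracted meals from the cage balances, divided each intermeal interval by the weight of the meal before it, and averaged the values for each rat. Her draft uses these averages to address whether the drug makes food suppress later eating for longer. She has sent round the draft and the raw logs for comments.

These averages cannot settle the question. A drug that merely shrinks meals can raise them without changing the wait at any given fullness. Small meals often top up food already in the gut, and division attributes the whole pause, including baseline waiting, to those few grams.

The existing logs are enough for a better analysis.

1. Rebuild each rat's fullness, beginning at zero after a long pause. If it held F grams when eating stopped, it retains max(0, √F − kt/2)² after time t. Add the next meal and repeat.
2. Choose k by how well it predicts held-out vehicle intervals, and apply it to both groups. Check the conclusions with k halved and increased by half.
3. Regress complete intervals on fullness at their start, drug and the interaction, with rat as a random effect. Keep light and dark phases apart.
4. Compare slopes and predicted intervals at equal fullness. Expect wide scatter, especially weak dependence at night, and check the lines against moving averages.

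The drug may mainly end meals sooner. Test that separately with a logistic regression of whether each bout ends its meal on fullness. The draft should also state that persistently slowed emptying could resemble heightened sensitivity to fullness.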